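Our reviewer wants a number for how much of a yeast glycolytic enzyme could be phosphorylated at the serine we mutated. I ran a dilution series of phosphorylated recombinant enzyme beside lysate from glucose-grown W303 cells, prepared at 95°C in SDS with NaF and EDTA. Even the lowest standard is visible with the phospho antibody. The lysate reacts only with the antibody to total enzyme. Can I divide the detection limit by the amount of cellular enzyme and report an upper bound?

Please hold off on that calculation. It assumes that cellular phospho signal reaches the membrane as efficiently as your standards, which bypassed lysis. Cooking cells in SDS can remove that signal without removing the total band, and NaF and EDTA do not guarantee protection. Your bound could therefore be far too low.

Grow one fresh culture and flash-freeze it as paired pellets. Repeat your extraction on one. Lyse its partner with glass beads in ice-cold Triton buffer plus phosphatase and protease inhibitors, using three one-minute pulses with cooling. Once it is in loading buffer, reserve half unheated and treat the remainder for five minutes at 95°C. Compare phospho-to-total ratios across the three samples on one blot, at roughly 50 µg per lane.

If bead lysis reveals a band that your serine mutant lacks, abandon the bound and report detection. Those ratios are relative and do not measure occupancy. If nothing appears, add the standard before lysis and assess its recovery before quoting any limit.

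Nobody knows how widespread this loss is, so test rather than assume it.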